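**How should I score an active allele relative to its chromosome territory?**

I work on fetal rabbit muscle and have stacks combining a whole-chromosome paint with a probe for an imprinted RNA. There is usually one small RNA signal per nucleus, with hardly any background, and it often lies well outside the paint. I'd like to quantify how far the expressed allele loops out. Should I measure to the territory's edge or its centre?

Before choosing either, find the gene itself. A looped-out allele and a clump of released RNA would look the same in your images, and low background cannot separate them. For an affected transcript, most single spots can be away from both loci. Little is known about how many transcripts behave this way, so check yours in this muscle.

Detect the RNA in undenatured cells with a biotinylated probe and tyramide, alongside an RNase control. Permeabilize again, denature, and add a locus-specific DNA probe in a separate colour. Where both alleles are visible, compute the centre-to-centre distance from the RNA to the closer one, √(Δx² + Δy² + Δz²). Set a cutoff from your resolution; three z-steps of 0.28 µm suggest about 1 µm. Score nuclei with several RNA spots separately.

If the RNA reliably adjoins a locus, measure from that DNA signal to the territory edge. If it often doesn't, try a validated transcript from a tightly linked gene with independently established imprinting. For now, you can say only that the RNA lies outside the territory.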